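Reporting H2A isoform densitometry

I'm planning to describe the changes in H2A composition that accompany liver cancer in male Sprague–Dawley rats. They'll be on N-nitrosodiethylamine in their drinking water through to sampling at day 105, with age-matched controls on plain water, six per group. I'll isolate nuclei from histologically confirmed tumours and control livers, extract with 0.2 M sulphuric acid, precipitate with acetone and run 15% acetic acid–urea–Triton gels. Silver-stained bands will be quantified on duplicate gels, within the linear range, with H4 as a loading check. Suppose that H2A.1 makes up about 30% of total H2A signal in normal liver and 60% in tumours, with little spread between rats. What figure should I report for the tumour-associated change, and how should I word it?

Let's start with the amounts. Total H2A per nucleosome is essentially fixed, so going from 30% to 60% means a large change in chromatin composition. Could the carcinogen, still being given, cause that transiently? We would need at least 30% of the H2A pool replaced. Bulk histones in resting liver turn over across roughly weeks to months, whereas a single cell doubling makes half the pool new. Tumour growth can easily supply that change, while a brief chemical response is unlikely to. Adjacent non-tumour liver would help separate out chronic exposure, but a descriptive claim doesn't require it.

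Could staining mislead us? Saturation would distort the shares, but we are within the linear range. Closely related isoforms should stain similarly, and any fixed preference applies to both groups, so it could not create this shift.

We can therefore report a twofold increase, or 30 percentage points, with its confidence interval: "H2A.1 made up about 60% of total H2A signal in N-nitrosodiethylamine-induced liver tumours at day 105, compared with about 30% in age-matched control liver, an approximately twofold increase in its share (six rats per group)."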